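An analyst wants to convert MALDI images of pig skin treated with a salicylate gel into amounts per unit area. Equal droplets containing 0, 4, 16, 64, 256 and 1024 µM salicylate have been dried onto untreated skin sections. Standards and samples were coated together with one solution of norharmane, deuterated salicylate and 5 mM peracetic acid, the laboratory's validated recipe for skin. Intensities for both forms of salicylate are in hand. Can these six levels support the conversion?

Begin with what generates a peak. After background subtraction and below saturation, salicylate intensity is I = k × g × a, where a is amount per area, k is instrument response and g describes the coating's efficiency.

When peracetic acid concentration varies, g rises and falls sharply along with crystal quality, peaking near 5 mM. Widely spaced additive levels can miss that peak. Here, however, every section received the same validated solution. The series varies only a, so there is no additive optimum hiding between its levels.

The labeled standard, deposited at a constant amount s, gives J = k′ × g × s. Dividing yields R = I/J = k × a/(k′ × s). The shared factor cancels and R is proportional to a, making an ordinary geometric calibration appropriate.

Calculate a for each spot as concentration times droplet volume divided by spot area. Fit R = m × a + b, weighting the fit if scatter grows with amount. Check the blank and residuals, then convert sample ratios using a = (R − b)/m. Report values only within the range that proves linear.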